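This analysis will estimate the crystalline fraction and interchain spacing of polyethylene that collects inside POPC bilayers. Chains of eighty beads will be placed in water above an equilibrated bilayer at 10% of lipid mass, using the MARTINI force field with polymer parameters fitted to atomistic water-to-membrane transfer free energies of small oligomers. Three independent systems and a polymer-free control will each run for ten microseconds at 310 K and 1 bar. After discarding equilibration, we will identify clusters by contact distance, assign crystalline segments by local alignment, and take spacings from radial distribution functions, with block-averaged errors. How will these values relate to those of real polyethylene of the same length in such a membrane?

At about four carbons per bead, each chain represents roughly C320. Real polyethylene of that length melts at roughly 400 K, so at 310 K a sizeable aggregate should favour folded, crystalline packing. Confinement and contact with lipid tails lower the melting point, but would have to remove about 90 K of undercooling to keep it molten. That is plausible for tiny clusters and less so for large ones.

The main problem is what the bead mapping does besides accelerating sampling. It removes the carbon zigzag and the trans–gauche changes that govern crystallisation. Fitting transfer free energies determines where the polymer goes, without constraining its melting point or lattice. Standard beads also impose their own 0.47 nm diameter, placing neighbours roughly 0.5 nm apart. Real crystals have neighbouring chain axes at about 0.45 and 0.49 nm, so apparent agreement would largely be built in.

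Starting in water also does more than deliver the chains: it collapses them into globules whose arrangement may persist after insertion. Ten microseconds need not erase that history, although this is secondary to the missing packing physics. Neither block averaging nor the polymer-free control reveals either bias.

These values will therefore describe the model and will not be quantitative estimates for real polyethylene. The likeliest outcome is a liquid-like or loosely aligned aggregate that understates crystallinity, with spacing set by bead size. Realistic estimates require backmapping to an atomistic model validated for alkane melting and packing, comparing ordered and disordered starts, and ideally checking against wide-angle X-ray scattering or calorimetry.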